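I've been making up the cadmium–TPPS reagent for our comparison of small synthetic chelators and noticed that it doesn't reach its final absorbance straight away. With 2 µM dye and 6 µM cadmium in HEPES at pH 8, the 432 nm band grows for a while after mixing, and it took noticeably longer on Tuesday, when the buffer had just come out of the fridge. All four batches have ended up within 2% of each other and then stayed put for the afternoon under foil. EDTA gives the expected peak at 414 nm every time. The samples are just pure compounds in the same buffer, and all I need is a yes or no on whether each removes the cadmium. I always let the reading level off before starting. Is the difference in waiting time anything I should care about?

No, the difference in waiting time doesn't matter for what you're doing. Cadmium takes a little while to enter the porphyrin at micromolar concentrations, and the reaction is slower in the cold, so Tuesday's lag is what you'd expect. Four batches agreeing within 2%, a signal that holds all afternoon and a reliable EDTA response show that you're getting the same working reagent each time. Waiting for the plateau, as you already do, takes care of it.

To make the wait more predictable, let the buffer reach room temperature before mixing, or leave the next day's portion out overnight. That also stops cuvettes from fogging and avoids the slightly higher pH of cold HEPES. One batch made at the start of the session and kept under foil can serve the whole comparison.

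For the screen itself, add each compound at the same concentration and read after the same interval, alongside a buffer-only addition and your EDTA control. Use a comfortable excess over the total 6 µM cadmium, since a chelator can take up the roughly 4 µM that isn't bound to dye before much changes in the spectrum. Something like 60 to 100 µM is a sensible starting point. Score a fall at 432 nm together with a rise at 414 nm as a yes, and give any apparent negatives a second reading after about an hour, because some chelators act more slowly than EDTA.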